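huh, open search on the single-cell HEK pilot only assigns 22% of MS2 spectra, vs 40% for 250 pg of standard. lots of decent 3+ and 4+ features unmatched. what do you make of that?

I'd suspect incomplete digestion first, since long missed-cleavage peptides run at 3+ and 4+, and an open search still obeys its enzyme and length limits. Some gap is normal, because single cells often deliver less than 250 pg.

- Re-search with four missed cleavages and longer peptides, then semi-tryptic. If missed cleavages far exceed the standard's, use fresh trypsin/Lys-C at about 10 ng/µL and digest longer.
- If you skipped reduction, disulfide-linked peptides are a close second and also escape open searches. Treat a few digests with 1 mM TCEP before acidifying and see whether the features disappear. If so, try 1 mM DTT in the master mix. Acidification preserves the thiols, so skip alkylation and search with unmodified cysteine. Results vary between labs, so check against DTT-free wells.
- If they're also in no-cell wells, suspect trypsin autolysis or serum proteins. Add those to the database, then trim the enzyme or wash the cells more.

Check the blank first, as that takes minutes.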